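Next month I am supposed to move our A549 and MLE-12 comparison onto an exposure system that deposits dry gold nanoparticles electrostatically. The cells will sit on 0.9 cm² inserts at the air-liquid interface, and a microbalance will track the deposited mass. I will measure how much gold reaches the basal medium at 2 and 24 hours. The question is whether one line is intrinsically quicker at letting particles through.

The natural first move is to match the microbalance readings, check the barriers and put any two-hour difference down to the cells. With a dry aerosol, it is especially easy to forget about liquid. But the cultures bring their own, around 70 µm for MLE-12 and less than 10 µm for A549 under their separate protocols. Nebulizing would narrow that to about fourfold. Without droplets, I could face sevenfold or more, so equal masses would begin at very different concentrations and distances from the cells.

With nebulized 18 nm citrate gold, MLE-12 is well behind at two hours and level by the next day at 100 ng/cm². I suspect depth, but slower uptake fits as well, and our dry particles might show no such lag. I need to test it here.

I'll set aside about ten inserts per line and harvest their surface liquid by pipette right before the run. Microlitres divided by 0.9 and multiplied by ten gives micrometres. Below about 10 µm, that is just an upper limit.

If the depths differ, I'll add a third group, consisting of the shallow line topped up to match the deep one. Each missing 10 µm takes 0.9 µL. Its two-hour transport against the untouched shallow line will be my key result.

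At both times I'll also wash each sampled insert twice with 300 µL of PBS and assay washes, cells and basal medium separately. I'll look for a total near 75–80% of what lands in empty wells. Gold left in the washes shows where the holdup is, but could mean either slow travel or slow entry.

Equal depths, or a top-up with no effect, will point me toward the cells, their secretions or the insert coating. If the extra liquid brings on a lag, matching depths is worth trying, though its success is still unknown. I'll make it our routine only once I see it close the gap between the lines.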